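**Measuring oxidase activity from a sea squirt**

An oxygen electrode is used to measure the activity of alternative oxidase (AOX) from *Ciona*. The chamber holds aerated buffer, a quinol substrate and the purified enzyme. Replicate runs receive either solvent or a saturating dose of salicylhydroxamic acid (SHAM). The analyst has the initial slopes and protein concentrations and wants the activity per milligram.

Taking the raw slope would wrongly credit AOX with spontaneous quinol oxidation. Calculate rate(solvent) − rate(SHAM), then divide by protein mass.

This subtraction becomes unreliable in whole, unstressed animals, where SHAM alone may boost oxygen use and should be assessed against a cyanide background. Findings on that boost are inconsistent, so check for it when working with live specimens. Here the enzyme is purified, leaving no other oxidases to stimulate and no cytochrome pathway to accept diverted electrons. Ordinary subtraction applies, and an enzyme-free run can confirm the background.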